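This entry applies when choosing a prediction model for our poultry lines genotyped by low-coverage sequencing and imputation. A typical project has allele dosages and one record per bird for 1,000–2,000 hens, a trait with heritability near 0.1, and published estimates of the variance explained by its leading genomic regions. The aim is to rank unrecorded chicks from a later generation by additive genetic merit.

When a trait has only about 50 QTL, a handful usually carry much of its genetic variance, however the genotypes were obtained. A random forest can concentrate on those loci, while GBLUP's equal marker variances cannot. The forest can therefore win on a purely additive trait, and few records and low heritability favour it.

1. Use the variance explained by the top regions to judge plausible QTL numbers. This matters most, because forests lose accuracy as QTL are added and GBLUP barely responds.
2. Simulate 50, 100 and 5,000 QTL, crossed with reference size and heritabilities of 0.1 and 0.5. Nest smaller QTL and bird sets within larger ones to keep scenarios comparable. Mimic our dosages and linkage disequilibrium, since the thresholds come from one simulation design and may shift.
3. Tune on a separate replicate, varying markers tried per split and minimum leaf size. Tuning on evaluation data would flatter the forest.
4. Fit every model to the same 20 replicates and predict a later generation, as in real selection. Include Bayesian variable selection, which may exploit sparsity better still.
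5. Correlate predictions with true breeding values. For each scenario, report the mean paired difference from GBLUP and its standard error, SD/√20. Pairing helps reveal modest margins.
6. Regress true on predicted values. Expect a slope near one for GBLUP and above one for forests, whose compressed predictions understate differences between birds.
7. Investigate surprises before discarding them. A forest may be more accurate in chicks than in training hens because it fits the hens' residual noise. Retraining on true breeding values should reverse this.
8. Choose the winner in the plausible scenarios. Expect the forest to lead GBLUP near 50 QTL, to lose that lead by about 100, and to trail for polygenic traits.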